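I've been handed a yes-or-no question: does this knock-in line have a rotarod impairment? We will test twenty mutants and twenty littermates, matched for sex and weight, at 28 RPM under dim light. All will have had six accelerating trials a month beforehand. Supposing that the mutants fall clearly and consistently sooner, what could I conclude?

Most people would ask whether the mutants are just heavier, but the groups are matched for weight.

What catches my eye is that the challenge won't be new, and familiarity can blunt a response. Earlier sessions on a rod, even under another protocol, may allow impaired mice to compensate until they look like controls. Had I been asked about equal latencies, I would need naive animals or an unfamiliar task before calling the line normal.

That error, however, consists of losing a real difference, and the result I'm supposing is a clear difference. Practice may well have helped these mutants, but catching up cannot be what put them behind. It could affect the size of the gap, which I haven't been asked to estimate.

I would answer yes, the line is impaired on the rotarod. We can run the cohort as planned, with no extra animals or tasks.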